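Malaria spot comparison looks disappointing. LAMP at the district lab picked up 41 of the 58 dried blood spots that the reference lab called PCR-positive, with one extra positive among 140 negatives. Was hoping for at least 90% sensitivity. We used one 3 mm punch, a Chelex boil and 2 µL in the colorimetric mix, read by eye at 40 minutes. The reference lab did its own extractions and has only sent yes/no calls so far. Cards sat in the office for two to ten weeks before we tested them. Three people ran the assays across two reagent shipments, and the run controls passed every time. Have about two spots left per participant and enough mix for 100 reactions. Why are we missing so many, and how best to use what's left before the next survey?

Your 71% sensitivity most likely reflects low-density infections, since 2 µL from one punch contains very little blood. Inhibition, humid storage and weak reactions that amplify without changing colour come next.

First request the reference Ct values and species, and compare misses by card age, operator and shipment. High Cts suggest insufficient template, while species clustering suggests primer coverage.

Spend about 70 reactions on the 17 misses, three detected positives and three negatives, comparing your current method, that extract spiked with low-level target, and three punches column-purified into 30–50 µL water, using 5 µL. Failed spikes indicate inhibition or buffering, and rescue by purification supports changing extraction. Run colour-negative reactions on a gel, away from setup. Ladders in misses but not true negatives indicate a readout failure, so try longer incubation, rechecking negatives. Keep the remaining mix for controls and repeats, and freeze one spot each with desiccant.

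Validate any improvement blind on fresh samples. If low-density infections still escape, use PCR for the survey.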